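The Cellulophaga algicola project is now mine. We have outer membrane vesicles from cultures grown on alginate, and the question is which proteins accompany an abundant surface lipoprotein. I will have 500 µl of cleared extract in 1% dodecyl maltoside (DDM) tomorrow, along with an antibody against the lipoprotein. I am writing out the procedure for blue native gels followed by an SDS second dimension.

The important decision comes before loading: I will wash the extract. Vesicle proteins can smear despite clarification, obscuring the vertical alignment that identifies partners. Excess lipid may be responsible, and neither another spin nor desalting is likely to remove it once it is solubilised. Everything will stay cold.

1. I will put aside 100 µl as my untreated reference.
2. I will use a 100 kDa regenerated cellulose ultrafilter. DDM micelles are roughly 70 kDa, so a tighter filter would concentrate them along with my complexes.
3. I will combine the other 400 µl with 3.6 ml of native sample buffer containing 0.5% DDM.
4. I will bring this down to 400 µl with brief spins near 3,000 × g, mixing gently between them and saving the filtrate. The speed and dilution are starting values.
5. I will wash half again in the same way, this time with 0.1% DDM.
6. I will reassay protein and, immediately before loading, add Coomassie G-250 at a quarter of the detergent concentration. That means 0.5 µl of 5% dye per 20 µl at nominally 0.5% DDM.
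7. I will run equal protein from all three samples through both dimensions and adopt the fewest washes that yield tight, aligned spots, even if that is none.

That comparison matters because the evidence is only qualitative, from one Bacteroidetes species, without lipid measurements. I will also blot the filtrate for my lipoprotein and watch for new subcomplexes indicating dissociation. Masses read from soluble markers will be approximate.

If streaks remain or the complex is scarce, I will scale up to a detergent-containing glycerol gradient. I would layer 3 ml over 2.25 ml each of 33%, 40%, 60% and 70% (w/v) glycerol, spin in an SW40 Ti at 40,000 rpm and 8 °C for about 46 hours, and run the 0.5 ml fractions richest in lipoprotein.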